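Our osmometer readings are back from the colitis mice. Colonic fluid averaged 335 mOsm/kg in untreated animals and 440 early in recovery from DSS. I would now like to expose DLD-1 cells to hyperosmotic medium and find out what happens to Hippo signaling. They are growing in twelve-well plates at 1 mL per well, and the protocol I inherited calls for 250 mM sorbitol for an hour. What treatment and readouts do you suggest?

Your readings already give you the dose. The difference, 440 minus 335, is 105 mOsm/kg, which corresponds to about 100 mM added sorbitol. That mild stress is expected to lower YAP phosphorylation and induce its targets. From 200 mM upward, LATS raises phosphorylation, so the inherited protocol would model the opposite response.

Pipette 111 µL of 1 M sorbitol, dissolved in medium, into each well, with 111 µL of medium alone for controls. Harvest at 20 minutes and look for less phospho-S127 and phospho-S381 per total YAP. Use sister wells to test for higher CTGF and CYR61 mRNA. Resist increasing the sorbitol to improve a weak result.

Labs have had mixed results and the threshold is uncertain, so verify the reversal in DLD-1 with 0, 50, 100, 200 and 400 mM at equal density and duration. Explore longer exposures afterward.

If the decrease appears, OXSR1 knockout should eliminate it along with the transcript response, while NLK knockdown should spare the decrease.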